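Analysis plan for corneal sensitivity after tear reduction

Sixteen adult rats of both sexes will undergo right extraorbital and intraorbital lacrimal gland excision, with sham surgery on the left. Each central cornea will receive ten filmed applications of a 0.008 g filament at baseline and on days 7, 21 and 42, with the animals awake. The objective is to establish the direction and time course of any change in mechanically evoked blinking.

The primary outcome will count only blinks beginning during filament contact. Early after excision, reduced pressure responses can coexist with frequent blinking on release, so an any-blink outcome could reverse the apparent effect.

A masked assessor will identify contact and lift-off frames and classify applications as pressure only (P), release only (R), both (B), or neither. Blinks that dislodge the filament will count as pressure responses. The provisional one-second hold and half-second release window will be finalized on blinded pilot recordings.

With N valid applications, sensitivity will equal 100 × (P + B) / N, the release-only score 100 × R / N, and the combined score their sum. All three will be compared within rats at every visit. We will verify that sham responses lie near 50% and assess unstimulated windows of equal duration.

Lower sensitivity with a higher combined score will be reported as reduced pressure responses with increased release blinking, without assigning a cause. Because evidence for this pattern is sparse and may not extend to females, scores will also be displayed by sex.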